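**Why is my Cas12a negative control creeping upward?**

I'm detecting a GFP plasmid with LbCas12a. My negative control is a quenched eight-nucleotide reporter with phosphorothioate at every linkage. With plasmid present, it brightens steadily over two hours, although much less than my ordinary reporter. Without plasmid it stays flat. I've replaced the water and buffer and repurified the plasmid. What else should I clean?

**Best answer**

Your reagents are probably clean. A rise that requires target points to Cas12a itself, which can cut fully phosphorothioate strands once activated. To check, omit the guide but keep the plasmid. The rise should disappear.

Switching to 2′-O-methyl won't solve it, because that gets cleaved too. Get an oligo in which all eight nucleotides are locked nucleic acid (LNA). A few scattered LNAs only change how fast and where the enzyme cuts.

This hasn't been widely tested, and experiences differ between labs, so compare your old control, the LNA and plain DNA directly. Give each its own wells at 200 nM, with 50 nM each of Cas12a and guide, for three hours at 37 °C. Record F with 20 nM target and F0 without it. Get Fmax by fully digesting the same amount of identically labeled DNA reporter. Then (F − F0)/(Fmax − F0) estimates each one's cleaved fraction.

If LNA stays at zero while DNA takes off, confirm with a 500 nM time course. Stop aliquots for 10 minutes at 65 °C and check that only intact oligo appears on a 20 percent polyacrylamide, 8 M urea gel.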